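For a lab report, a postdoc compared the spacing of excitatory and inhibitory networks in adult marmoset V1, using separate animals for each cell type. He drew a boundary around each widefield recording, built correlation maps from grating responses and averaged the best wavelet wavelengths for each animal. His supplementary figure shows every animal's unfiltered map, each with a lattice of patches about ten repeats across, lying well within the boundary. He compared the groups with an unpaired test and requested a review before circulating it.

The approach is sound, and the fitted wavelengths can be read as column spacing.

The main thing to establish in a comparison of cell types is that both have a repeating pattern. When one population is active almost uniformly, its masked correlation map resembles a plateau. The wavelet still returns a value, apparently by fitting the boundary, and that value can pass for wider columns. Such data require a constant map to be fitted inside each animal's boundary, followed by a paired test of real against null estimates.

The supplementary figure settles this question. Both cell types show about ten cycles well within the boundary in every animal, and the maps are unfiltered, so filtering did not create the patches. There is no reason to hold the report for a null analysis.

The usual procedure therefore stands, and the methods section should lay it out so that others can repeat it:

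1. Calibrate each recording in millimeters and use the same broad spatial filter for both cell types.
2. Place a regular grid of seeds, and correlate each seed's responses with those of every other pixel.
3. Fit Morlet wavelets to each map. Suitable settings are k = 7, 24 orientations and steps of 0.005 mm, over a range extending to either side of the visible patch spacing.
4. Keep the best local wavelengths and average them into a single value for each marmoset.
5. Compare the groups with an unpaired test, as he did, because the cell types came from different animals. Give both means and the confidence interval of their difference.

The conclusion should refer to grating-evoked activity in adults, which is what he measured. If the test is not significant, the interval will show how large a difference remains compatible with the data. The report can be circulated with the analysis as it is.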